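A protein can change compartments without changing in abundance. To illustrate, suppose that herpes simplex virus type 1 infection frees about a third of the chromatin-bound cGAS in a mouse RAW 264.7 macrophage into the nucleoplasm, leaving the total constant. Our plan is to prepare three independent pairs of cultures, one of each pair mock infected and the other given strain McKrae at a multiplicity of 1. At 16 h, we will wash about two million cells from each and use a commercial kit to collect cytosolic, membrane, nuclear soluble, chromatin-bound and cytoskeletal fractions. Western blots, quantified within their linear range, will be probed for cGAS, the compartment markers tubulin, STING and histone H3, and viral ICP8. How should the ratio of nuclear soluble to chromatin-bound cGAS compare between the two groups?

The ratio should be clearly higher in the infected cultures. If mock cells contain S units of nuclear soluble cGAS and C units on chromatin, infection changes these to S + C/3 and 2C/3. A mock ratio of r therefore becomes 1.5r + 0.5, so a starting value of 0.2, for example, would rise to about 0.8.

Could dying cells produce such a shift? They would have to make up a substantial part of the harvested material. That is unlikely in these macrophages after 16 h at a multiplicity of 1, and washing removes most detached cells and debris. Extensive breakdown would also tend to show up as histone H3 in the soluble fractions or as loss of the cytosolic tubulin signal.

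We therefore expect a stronger nuclear soluble cGAS band and a chromatin band about a third weaker in each infected sample, with the sum across fractions unchanged. Tubulin, STING and H3 should mark the cytosolic, membrane and chromatin fractions respectively, and ICP8 should appear only after infection.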